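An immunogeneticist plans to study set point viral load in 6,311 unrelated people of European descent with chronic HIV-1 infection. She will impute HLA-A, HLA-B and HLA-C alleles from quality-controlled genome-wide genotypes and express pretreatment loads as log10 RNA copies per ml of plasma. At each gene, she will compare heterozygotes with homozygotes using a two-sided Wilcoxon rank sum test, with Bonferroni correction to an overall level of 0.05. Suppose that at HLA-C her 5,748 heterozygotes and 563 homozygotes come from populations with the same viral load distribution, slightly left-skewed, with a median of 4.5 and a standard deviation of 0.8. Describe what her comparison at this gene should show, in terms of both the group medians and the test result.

Both groups should have medians close to 4.5 log10 copies per ml, or about 32,000 copies per ml, and the test should be non-significant at the Bonferroni threshold of 0.05/3, or about 0.0167.

The medians will differ slightly through sampling. Using a normal approximation, which is adequate for a slight skew, the standard error of a median is roughly 1.25 times the standard deviation divided by the square root of the sample size. That gives about 0.013 for heterozygotes and 0.042 for homozygotes, so the two medians should fall within roughly 0.09 log10 of each other in 95% of such studies.

The tenfold imbalance in numbers might look capable of creating a difference, but it only makes the homozygote estimate less precise, without pushing it up or down. Unequal group sizes can aggravate errors in the Wilcoxon test when the populations differ in spread or shape. Here the distributions are identical, including their skew, and the individuals are independent. Every allocation of ranks to the groups is therefore equally likely, exactly as the test assumes.

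The p value could fall anywhere between 0 and 1, with only about a 1.7% chance of crossing the corrected threshold. She should expect nearly identical medians and no evidence of a heterozygote advantage at HLA-C.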